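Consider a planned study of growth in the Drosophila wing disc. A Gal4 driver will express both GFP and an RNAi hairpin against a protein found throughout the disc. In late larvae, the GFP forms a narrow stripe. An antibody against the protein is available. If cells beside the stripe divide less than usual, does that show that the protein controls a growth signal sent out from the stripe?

A quick reading would call the neighbors normal cells responding to a signal, when their own protein has never been measured.

Start from what makes each observation. A cell looks green when its current GFP exceeds a detection limit. Its target protein level depends on synthesis, decay and any silencing up to that moment. Nothing forces those two boundaries to coincide. They do differ in the fly germarium, where c587-Gal4 RNAi against piwi or Yb depletes unmarked cap cells. If this stripe driver does likewise, which remains to be seen, the neighbors could be slow through their own loss.

It follows that you must stain the protein, in knockdown and driver-only discs, at early and late stages. Locate regions using landmarks independent of Gal4. For each region, calculate:

Fraction remaining = (knockdown signal − background) / (control signal in the same region − background).

The denominator must be clearly above noise. If the stripe is depleted and its neighbors match controls at both stages, infer an effect between cells. Otherwise, assign the phenotype to one or more depleted regions.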